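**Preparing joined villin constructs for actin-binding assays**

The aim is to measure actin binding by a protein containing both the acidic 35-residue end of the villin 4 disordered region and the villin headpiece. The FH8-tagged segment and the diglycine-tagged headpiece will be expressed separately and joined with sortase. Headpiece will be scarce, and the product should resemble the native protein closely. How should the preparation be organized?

1. Encode one glycine between the acidic end and the recognition motif. Direct attachment ligates slowly despite the disorder, which can cost product.
2. Pilot the reaction with SrtA7M and equimolar headpiece. The one-glycine fusion joins this partner without an excess.
3. Estimate conversion by SDS-PAGE at 30 minutes and four hours, because the benchmark of over 90% in four hours applies to 200-fold triglycine.
4. If yield is inadequate, try two repeats of four glycines plus serine, the faster spacer with triglycine.
5. Scale up the shortest adequate design and purify the product, so that free headpiece cannot distort the assay.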